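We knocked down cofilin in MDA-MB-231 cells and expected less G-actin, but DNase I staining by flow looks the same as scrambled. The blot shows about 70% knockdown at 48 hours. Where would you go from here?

I'd first check that the flow assay can detect a fall in G-actin. Treat scrambled cells with jasplakinolide (about 200 nM for an hour) and stain them alongside your knockdown. If that barely shifts the signal, start with the first possibility below; if it drops clearly, go to the others.

1. The assay may be hiding the change. DNase I also binds nuclear DNA, detachment remodels actin, and cofilin-depleted cells often enlarge, which can mask a lower concentration. Fix cells while attached, co-stain with phalloidin, and image the cytoplasmic G/F ratio with nuclei excluded.
2. The remaining activity may be enough. ADF (destrin) overlaps with cofilin, and cells can activate residual cofilin by dephosphorylation. Blot for ADF and phospho-Ser3 versus total cofilin, then try a double knockdown at 72 hours, watching viability.
3. The effect may be local or kinetic. Cofilin can change turnover at the leading edge with little change in total monomer. Look for thicker stress fibers, then use actin FRAP or a barbed-end assay after EGF stimulation.

If imaging is ambiguous, lyse attached cells in warm F-actin stabilization buffer, spin at 100,000 g for an hour at 37°C, and blot equal proportions of supernatant and pellet for actin. If jasplakinolide shifts that ratio and knockdown doesn't across three experiments, I'd accept that the bulk pool changes little.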